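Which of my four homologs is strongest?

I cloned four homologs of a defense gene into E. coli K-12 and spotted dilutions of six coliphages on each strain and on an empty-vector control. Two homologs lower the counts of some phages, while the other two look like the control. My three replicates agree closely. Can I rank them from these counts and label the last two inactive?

Best answer: First measure phage multiplication in liquid for all 24 pairs. A plaque can still form when each infection releases fewer progeny, so counts can understate defense in every replicate. A fivefold yield reduction could leave counts unchanged yet compound to 125-fold over three cycles.

Grow the strains to equal exponential-phase density with identical induction, checking that expression does not slow growth. Add 0.001 to 0.01 phage per cell, and put the same dose in cell-free medium as the input. Shake for about three hours, using a pilot to find when the control has amplified at least a hundredfold but has not plateaued. Remove the cells and titer everything on one defense-free strain.

Calculate R = final titer / input titer and log protection = log10(control R / defense R). Rank homologs within each phage, using means and uncertainties from at least three biological replicates.

Evidence that liquid gives stronger, more reproducible effects comes from one abortive-infection family in enteric bacteria, so show both assays. Write "no defense detected" only where both are negative.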